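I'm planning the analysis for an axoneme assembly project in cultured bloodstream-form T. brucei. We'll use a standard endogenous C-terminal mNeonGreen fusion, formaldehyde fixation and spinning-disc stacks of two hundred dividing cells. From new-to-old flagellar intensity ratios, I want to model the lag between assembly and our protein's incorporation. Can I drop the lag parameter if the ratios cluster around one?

Motion blur would ordinarily threaten these measurements, but your cells are fixed.

The harder issue is that your parameter describes a natural process and your data come from an altered participant. If attaching a reporter shortens a wait, no fit can recover the original wait from that reporter. Here, a fusion admitted early to growing axonemes would drive the estimated lag towards zero, and you would delete a real maturation step.

In procyclic cells, C-terminal tagging can flatten a late protein's old-flagellum enrichment without disturbing its axonemal location, possibly by replacing the regulatory 3′ untranslated region or changing protein interactions. The evidence is narrow, and extending it to bloodstream forms is conjecture.

Keep the parameter, and label it as the fusion's lag. Add an N-terminal mNeonGreen line retaining the native 3′ untranslated region, and fit each construct separately, using background-subtracted ratios per unit length against new flagellum length. Drop the lag only if both stay near one. If they diverge, estimate it from antibody-stained wild-type cells.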